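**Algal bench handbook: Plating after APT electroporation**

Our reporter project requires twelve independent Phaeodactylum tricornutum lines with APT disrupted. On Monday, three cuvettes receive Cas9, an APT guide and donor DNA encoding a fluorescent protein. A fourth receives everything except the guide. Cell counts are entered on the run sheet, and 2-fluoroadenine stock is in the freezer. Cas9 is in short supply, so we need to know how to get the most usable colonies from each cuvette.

The obvious plate contains only medium and drug, but it wastes recoverable knockouts. Adding adenine rescues substantially more and preserves selection, despite harming wild-type cells and seeming useless to mutants without APT.

1. **Withhold selection until Wednesday.** Two days is our starting allowance for leftover APT protein to decline.
2. **Add both 5 µg/ml adenine and 10 µM 2-fluoroadenine to half-salinity L1 agar.** This is the key step for recovery, so check that both appear on the plate label.
3. **On the first run, put half of one cuvette's cells on drug plates lacking adenine.** Support for the size of the effect is slim, so we measure it locally.
4. **Spread everything else on supplemented plates at several densities, but give the guide-free cells both recipes.** We need separate colonies and clear controls.
5. **Wait two weeks or more, restreak, and genotype both alleles.** Verify the reporter insertion separately, because any inactivating edit can confer resistance.
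6. **Record colonies × confirmed edited fraction ÷ cells plated.** This scores each recipe by the real mutants it delivers.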